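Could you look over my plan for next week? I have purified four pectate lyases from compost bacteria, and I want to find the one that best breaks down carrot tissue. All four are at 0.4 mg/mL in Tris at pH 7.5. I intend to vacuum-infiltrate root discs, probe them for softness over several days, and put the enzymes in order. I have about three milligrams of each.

Choose the buffers before cutting any carrots. An enzyme far from its preferred pH can leave tissue firm, so your order would partly reflect tolerance of pH 7.5.

First assay each lyase on polygalacturonate with calcium from about pH 3.8 to 10, finding where absorbance at 235 nm climbs fastest. Dialyze it into phosphate-free buffer at that pH, then equalize protein and calcium. Give neighboring discs its final dialysate alone, because acid or alkali can itself affect tissue. Evidence is limited and comes from leaves, so keep a pH 7.5 set for comparison.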